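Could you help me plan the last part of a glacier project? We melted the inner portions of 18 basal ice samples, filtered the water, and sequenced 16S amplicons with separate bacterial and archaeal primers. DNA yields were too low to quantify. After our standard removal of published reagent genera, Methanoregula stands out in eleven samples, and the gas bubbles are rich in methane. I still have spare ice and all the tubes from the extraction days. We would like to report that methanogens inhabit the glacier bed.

First, sequence your extraction blanks with both primer sets, even if they give no visible PCR product. Archaea, including methanogens, can turn up in blanks, but published contaminant lists come mainly from bacterial surveys. Your Methanoregula would probably have survived that filter whatever its origin, and the methane cannot tell you how its DNA entered the tube. A blank amplified only with bacterial primers cannot clear it either.

Then work through the rest.

1. Sequence field blanks, any drilling or rinse water, and no-template controls in the same way. If you kept no blanks, leftover reagents from the same lots are a partial substitute.

2. Return to the unfiltered data. For each Methanoregula variant, at single-nucleotide resolution, compare counts and prevalence in ice and controls. A match in laboratory blanks points to the laboratory, while a match only in field controls points to sampling.

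3. Examine matches before deleting them. Aerosols and barcode errors can move real ice sequences into blanks, so look for neighboring or co-sequenced samples rich in that variant. Review the discarded genera too, since reads below about 97% identity to references may be misclassified residents.

4. Report proportions before and after filtering. Removing a fraction f of reads multiplies the remaining shares by 1/(1 − f), and no safe abundance cutoff is known.

5. Run SourceTracker with the controls as sources, remembering that its "unknown" fraction may hide unsampled contaminants. Extract your spare ice independently to see whether the same variants return.

6. Call variants probable residents if they recur in ice and are absent from suitable controls. Call them possible contaminants if they are comparably represented in controls. Without controls, give their share of filtered reads and state that their origin is unresolved because contamination could not be excluded.

Your methanogens may well be real, but the claim should wait for these results.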